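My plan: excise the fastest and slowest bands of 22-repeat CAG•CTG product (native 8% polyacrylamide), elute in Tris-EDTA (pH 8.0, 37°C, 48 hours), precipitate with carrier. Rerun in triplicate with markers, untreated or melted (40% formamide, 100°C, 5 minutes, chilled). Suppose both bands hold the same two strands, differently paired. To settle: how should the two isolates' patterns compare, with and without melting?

Two days at 37°C might seem long enough for the isolates to interconvert. However, rearranging slipped CAG•CTG strands means opening hairpins and many GC-rich base pairs, which is slow so far below the melting temperature. Some relaxation is possible, but it is unlikely to erase the difference.

Untreated, each isolate should therefore run mainly at its original position, one fast and one slow. Melting erases the pairing history, so at similar DNA concentrations both should then give the same pattern, comprising folded single strands and whatever duplex forms reanneal. That pattern need not match the original product's proportions. Distinct untreated lanes and matching melted lanes are the expected result across all three replicates.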